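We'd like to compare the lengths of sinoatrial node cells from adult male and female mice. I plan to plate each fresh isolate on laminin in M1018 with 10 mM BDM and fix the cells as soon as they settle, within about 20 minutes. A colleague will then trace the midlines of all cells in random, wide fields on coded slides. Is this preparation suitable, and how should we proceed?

Yes, it is suitable. The choice of drug becomes important when these cells are cultured. In some labs, though not all, they shorten and round up by 40 hours in M1018 with BDM, while 20 µM (S)-nitro-blebbistatin keeps them long and spindle-shaped. Yours will be fixed within minutes, so that culture period never occurs. Plate in BDM as planned, keep the settling time the same for both sexes, and trace the coded slides. Then average the lengths for each mouse and compare the groups using mice as your replicates.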